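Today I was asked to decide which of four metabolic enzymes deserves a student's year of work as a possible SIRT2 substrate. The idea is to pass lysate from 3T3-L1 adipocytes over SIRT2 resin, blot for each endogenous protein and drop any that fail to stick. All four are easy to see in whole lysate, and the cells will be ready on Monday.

I should treat the living adipocytes with 10 mM nicotinamide for 24 hours, with vehicle dishes beside them, before eliminating anything. Otherwise I might reject the best substrate precisely because the cells deacylate it so thoroughly that my resin barely holds it. Total protein blots would hide this, and inhibiting after harvest would be too late.

For each candidate I will compare the fraction of input recovered under both conditions. With so little precedent, I must check acylation by immunoprecipitation before trusting a negative. Any that gain binding go forward to direct deacylation assays.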